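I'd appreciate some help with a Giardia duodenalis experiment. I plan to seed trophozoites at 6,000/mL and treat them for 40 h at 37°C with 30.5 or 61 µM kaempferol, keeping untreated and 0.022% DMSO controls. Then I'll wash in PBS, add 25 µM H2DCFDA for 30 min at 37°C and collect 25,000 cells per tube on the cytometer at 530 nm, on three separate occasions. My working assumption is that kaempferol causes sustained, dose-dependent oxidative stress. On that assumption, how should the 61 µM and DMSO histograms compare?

The first thing to consider is whether the probe can report in Giardia, which lacks conventional mitochondria and catalase. H2DCFDA needs to diffuse in, lose its acetates to esterases and then be oxidised. Trophozoites have esterase activity, and the oxidation does not require mitochondria, since radicals and iron-dependent peroxide chemistry can drive it. Your 25 µM for 30 minutes at 37°C is a reasonable loading condition, and washing removes the serum and cysteine that would otherwise interfere. Loading or oxidation would have to fail almost completely to hide substantial stress, which is unlikely. A peroxide-treated tube would confirm the response and make any negative result interpretable.

Kaempferol itself could interfere, because flavonols can scavenge radicals and fluoresce weakly. However, you wash away the bulk before loading, and kaempferol absorbs mainly near 370 nm, so it is poorly excited at 488 nm. Any residue is unlikely to rival the DCF signal, and treated cells without probe will show its fluorescence contribution. Sustained stress should also persist through a wash and a short incubation.

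Finally, treatment may leave dead cells that leak dye, or enlarged cells that hold more. These could add a dim tail or a modest shift, so gate on intact single cells and compare at similar forward scatter. They are unlikely to reverse a substantial response in the living population.

On your assumption, the 61 µM histogram should lie to the right of the DMSO histogram, with a higher median fluorescence at 530 nm and more cells above a gate set on the control. The 30.5 µM sample should fall between them, while DMSO and untreated cells should nearly coincide. The distributions may still overlap, and the size of the shift cannot be predicted from the dose.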